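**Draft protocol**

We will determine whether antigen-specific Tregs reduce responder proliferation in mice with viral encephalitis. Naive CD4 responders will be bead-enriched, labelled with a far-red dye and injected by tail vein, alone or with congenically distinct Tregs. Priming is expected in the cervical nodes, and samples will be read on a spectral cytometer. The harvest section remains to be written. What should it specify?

**Comments**

The place where these cells are generated is one they pass through. Abundance in such a place reflects length of stay as well as supply. A tagged protein can enter plant peroxisomes efficiently, for example, yet barely register there, possibly because it is soon degraded or exported.

Control nodes likewise understate production, because divided responders move on. Tregs appear to keep those cells back while also inhibiting division. A lone harvest, even on day 3, could show higher counts and greater dye dilution with Tregs, reversing your conclusion. Specify the following.

1. Harvest three to five mice per group on each of days 3, 4 and 5.
2. Collect draining nodes, spleen, brain and a non-draining node.
3. Record absolute responder counts, dye profiles and Annexin V staining, gating out Tregs.
4. Interpret the sites jointly. Divided cells accumulating only in draining nodes suggest retention. Widespread reductions in number and dilution, without added death, support suppression.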